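A biochemist would naturally assume that a mutant which fails in a pull-down has lost its affinity. But trim the final residue from a tail recognised by 14-3-3 proteins, and affinity may drop only moderately. The cell also phosphorylates that tail less well, and binding needs the phosphate. Two processes use one residue, so removing it exaggerates its importance to either.

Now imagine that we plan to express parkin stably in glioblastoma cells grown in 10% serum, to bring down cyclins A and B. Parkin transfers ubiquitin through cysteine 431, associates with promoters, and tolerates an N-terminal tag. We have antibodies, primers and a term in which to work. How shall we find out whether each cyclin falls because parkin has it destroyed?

Notice that we again have two routes to one measurement, and a single change might close both. The cysteine is our final residue. Ubiquitination, like affinity, is what we would mean to test, while transcriptional repression, like phosphorylation, acts a step earlier. And as it happens, C431S does impair repression of both cyclin messages. Both bands would come back, and we would declare both proteins degraded. Alanine hasn't been tested, but don't count on it to behave better.

The biochemist can bypass the earlier step by synthesising a phosphorylated peptide. We need living cells, so we exploit geography. Fuse a nuclear export signal to the N terminus of otherwise normal parkin. Check that the nucleus is depleted, and bring wild-type expression down to match the fusion. Then measure message and protein against empty vector. Repression of both messages should disappear. Cyclin A protein should rebound while cyclin B stays down, making cyclin B your candidate for ubiquitination and half-life assays.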